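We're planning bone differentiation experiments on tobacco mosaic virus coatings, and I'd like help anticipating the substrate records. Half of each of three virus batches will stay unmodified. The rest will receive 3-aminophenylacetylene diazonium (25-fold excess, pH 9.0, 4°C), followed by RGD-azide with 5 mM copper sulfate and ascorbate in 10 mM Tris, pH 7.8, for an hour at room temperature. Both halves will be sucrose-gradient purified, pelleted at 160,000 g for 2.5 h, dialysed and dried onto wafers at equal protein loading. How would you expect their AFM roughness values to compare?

Let's start with what the AFM tip will meet: rods about 300 nm long and 18 nm thick, lying side by side and across one another. Roughness comes mainly from that thickness, the gaps and the stacking. The diazonium step puts a small alkyne group on exposed tyrosines, and the click step adds a short peptide. Together they add roughly a nanometre of fairly uniform coating, which barely changes the height variation.

We should ask whether the rods survive. Alkaline conditions can strip coat protein from this virus, and copper with ascorbate generates oxidants that can damage protein and RNA. But pH 9 in the cold is mild for such a stable particle, and the click step lasts only an hour near neutral pH. To change roughness substantially, we would need much of the material to become free protein or very short pieces. Occasional breaks leave rods that are still 18 nm thick.

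Now we follow any damaged material onward. Free subunits, peptide and copper stay near the top of the gradient, while large aggregates run past the virus band. The spin pellets the collected rods, and dialysis removes sucrose and salts that could otherwise dry into bumps or fill gaps. Both halves get this treatment, and matching protein afterwards means that losses cost us yield without reducing coverage. The peptide adds only a few percent to the mass.

Finally, we dry them. Altered surface charge could change bundling, but it would have to reorganise the film considerably to stand out from ordinary variation between drying spots, and that seems unlikely with a short peptide at equal loading.

We should therefore expect similar roughness for both coatings, roughly several nanometres to around ten RMS depending on coverage, with overlapping values across the three batches. At matched scan sizes and wafer positions, both should look like mats of largely intact rods.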